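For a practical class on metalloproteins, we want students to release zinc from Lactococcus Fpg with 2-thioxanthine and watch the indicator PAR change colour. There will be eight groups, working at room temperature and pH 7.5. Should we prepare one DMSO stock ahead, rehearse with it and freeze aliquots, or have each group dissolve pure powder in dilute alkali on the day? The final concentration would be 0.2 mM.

These options give the reagent different histories. Fresh material is the safer choice only when the labelled compound does the work. If the effect comes from something formed on standing, a cleaner preparation removes it.

Here the zinc finger is oxidised by a disulfide that can develop in DMSO stocks. Pure 2-thioxanthine doesn't inhibit even at 400 µM, so students using fresh solutions would probably see nothing and decide that the protein holds no zinc.

Use the shared stock, but verify its disulfide by LC-MS, since storage guarantees no particular amount. Rehearse with 5 µM enzyme and 100 µM PAR, without EDTA, measuring the rate at 500 nm over an hour. You may need more compound, up to 10 mM. Keep fresh thione as a comparison. For a protection control, rehearse fivefold excess TCEP, because equimolar DTT at best halves the rate at 10 mM, and students could mistake that for evidence against oxidation.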